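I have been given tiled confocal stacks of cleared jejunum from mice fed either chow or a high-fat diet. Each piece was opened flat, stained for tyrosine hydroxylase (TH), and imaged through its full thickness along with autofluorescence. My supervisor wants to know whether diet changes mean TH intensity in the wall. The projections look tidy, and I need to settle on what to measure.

I can't trust tidy projections. Outer muscle can peel off almost invisibly, carrying away the myenteric plexus, and I might blame diet for the lost signal. With diet labels concealed, I'll first build 3D surfaces from both channels and rotate them, looking for steps down to bare submucosa. I'll keep only wall with complete myenteric and submucosal plexuses, checking uncertain spots in slices. Then, displaying TH, I'll cut away bundles arriving from the mesentery, whose brightness inflates the mean. My readout will be summed original TH in that region divided by its volume.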